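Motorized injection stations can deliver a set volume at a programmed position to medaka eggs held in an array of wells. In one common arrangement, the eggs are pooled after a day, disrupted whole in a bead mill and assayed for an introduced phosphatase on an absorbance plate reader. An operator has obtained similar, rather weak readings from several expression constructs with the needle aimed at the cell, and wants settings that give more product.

Program the needle to enter the yolk, and load a Ds plasmid driven by ef1αA. Refining the aim at the cell misses the larger opportunity, because a bead mill, like a hand pestle, releases protein made outside the embryo as well.

Position and construct act jointly. Capped mRNA, β-actin plasmid and ef1αA plasmid are nearly equivalent in cytoplasm, yet only the last improves markedly in yolk, by a factor of about 3.5.

Set the dose to 2–4 nL per one-cell egg, with 10 ng/µL plasmid and 100 ng/µL Ac transposase mRNA. Orientation is unnecessary. Fill a quarter more wells to offset modestly poorer survival. Following one day at 28°C, mill expressing eggs at an initial 40 per 50 µL of buffer, then read the cleared liquid against an uninjected preparation.

The size of the benefit has little confirmation across proteins and strains. When commissioning the station, run every candidate construct at both needle positions and select on phosphatase activity per egg injected.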